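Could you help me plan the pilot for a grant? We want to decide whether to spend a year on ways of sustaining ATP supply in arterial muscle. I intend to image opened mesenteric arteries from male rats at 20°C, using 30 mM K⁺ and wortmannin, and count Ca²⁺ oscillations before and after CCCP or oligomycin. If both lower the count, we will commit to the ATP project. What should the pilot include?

These traces arise when high K⁺ depolarizes the muscle and lets Ca²⁺ in through voltage-gated channels. A drug can lower the count by disturbing anything that sustains the oscillations, so two low counts need not share a cause. In your preparation, oligomycin inhibits at least in part by increasing reactive oxygen species (ROS). CCCP acts differently: the mitochondrial antioxidant MitoTEMPO eases only oligomycin's inhibition. Not every laboratory gets the same result, so find out what happens in yours before committing the year.

1. Assign segments to vehicle, 1 µM oligomycin or 1 µM CCCP, each with or without 10 µM MitoTEMPO. This pairing matters most for your decision.
2. Count oscillations before and after treatment at identical times. Proceed only if they continue with vehicle and with MitoTEMPO alone.
3. Measure both total ROS and superoxide. Relying on superoxide could leave a rise undetected.
4. Calculate each drug's inhibition against vehicle, then the inhibition by drug plus MitoTEMPO against MitoTEMPO alone. If the second is smaller, do not cite the relieved portion as evidence of ATP dependence. Incomplete relief allows a role for both ROS and ATP.
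5. If there is no relief, verify that the antioxidant prevented any ROS increase.
6. Assay ATP wherever a drug still inhibits with MitoTEMPO present. An energy shortage is one candidate for that inhibition, which the traces cannot establish.
7. If oligomycin leaves the count unchanged, verify that it is active, for example by respirometry, and treat it as an ordinary control.

Take the ATP project forward as a hypothesis to test if inhibition persists with ROS controlled and ATP measurably falls. Otherwise, rewrite that aim before you submit.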